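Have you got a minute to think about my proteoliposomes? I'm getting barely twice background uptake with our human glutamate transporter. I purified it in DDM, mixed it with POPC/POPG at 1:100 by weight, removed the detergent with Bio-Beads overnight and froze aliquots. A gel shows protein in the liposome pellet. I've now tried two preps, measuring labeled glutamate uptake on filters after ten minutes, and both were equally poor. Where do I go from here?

I'd check the ion gradients first, since you don't mention them. Assuming this is an EAAT, it needs potassium inside and sodium outside. Load with 140 mM KCl and 20 mM HEPES at pH 7.4 using three freeze-thaw cycles, then extrude through 400 nm filters. Always extrude after thawing, because freezing leaves vesicles fused and multilamellar. Dilute at least twentyfold into matching NaCl buffer with 1 to 10 µM glutamate and 1 µM valinomycin.

If you're already doing that, my bet is the lipids. Mammalian glutamate transporters work much better with cholesterol, so compare your mix with one containing 20 to 25 mol% cholesterol, or with brain polar lipids plus cholesterol.

Next comes inactivation in DDM. Aggregates also pellet, so your gel doesn't prove insertion, whereas flotation is a better test. Purify with CHS and reconstitute straight after SEC. Residual detergent can also collapse gradients, so use three or four changes of Bio-Beads.

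To separate these, sample at 0.5, 2, 5 and 10 minutes, with sodium-free, TFB-TBOA and empty-liposome controls. An early peak that fades suggests leakage, a slow climb suggests little active protein, and high counts everywhere suggest filter binding, which calls for prewetting and quick, cold, isotonic washes.

If it stays poor, test the same construct in cells against untransfected controls before spending another prep on it.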